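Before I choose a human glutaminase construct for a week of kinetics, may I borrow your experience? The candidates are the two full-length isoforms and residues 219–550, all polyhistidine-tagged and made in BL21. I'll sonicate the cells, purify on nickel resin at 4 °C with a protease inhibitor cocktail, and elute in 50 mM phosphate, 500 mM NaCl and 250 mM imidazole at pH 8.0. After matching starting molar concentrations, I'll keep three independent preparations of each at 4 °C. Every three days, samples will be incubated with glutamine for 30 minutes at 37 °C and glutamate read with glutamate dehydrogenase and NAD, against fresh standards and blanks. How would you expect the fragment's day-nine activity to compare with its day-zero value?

I picture the fragment leaving the column with its catalytic fold complete, but without the flanking regions that help support the active tetramer. It then waits nine days in cold salt and imidazole, with no stated reductant or glycerol. Phosphate favours assembly, but chloride opposes activation, and any subunits that separate have time to oxidize or aggregate. Each sample then faces 30 minutes at 37 °C, where weakened enzyme may fail further. Fresh standards correct the detection chemistry, so this deterioration would appear in the result.

Could I be mistaking proteolysis for inactivation? Proteases would have to cut a substantial share of a compact domain, in the cold, after purification with inhibitors. That seems less likely than loss of active structure, and it would change the explanation without changing the direction. A gel of total and soluble material on days zero and nine would check it.

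I therefore expect day-nine activity to be clearly below day zero, probably with a greater proportional loss than either full-length isoform, although the size needs your measurement. Keep the assay linear and its phosphate concentration constant. For a week of kinetics, I would provisionally choose a full-length isoform and use single-use frozen aliquots, after checking recovery on thawing.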